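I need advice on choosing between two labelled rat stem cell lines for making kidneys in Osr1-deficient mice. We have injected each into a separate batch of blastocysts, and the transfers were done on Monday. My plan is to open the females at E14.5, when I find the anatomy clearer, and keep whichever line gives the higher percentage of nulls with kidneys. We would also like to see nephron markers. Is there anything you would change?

Dissect a day sooner, at E13.5. Embryos rich enough in rat cells to form kidneys, around 30–40% by tail, reach their apparent survival limit at E14.5, so you could penalise the stronger line.

Run every tail through flow cytometry and, for each line, plot kidney counts in live nulls against donor percentage. Compare rescue at similar chimerism, and note how often each line reaches the necessary level. Evidence for that level is slim, so see where your own kidneys begin appearing. Stain for nephron markers after five to seven days of organ culture.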